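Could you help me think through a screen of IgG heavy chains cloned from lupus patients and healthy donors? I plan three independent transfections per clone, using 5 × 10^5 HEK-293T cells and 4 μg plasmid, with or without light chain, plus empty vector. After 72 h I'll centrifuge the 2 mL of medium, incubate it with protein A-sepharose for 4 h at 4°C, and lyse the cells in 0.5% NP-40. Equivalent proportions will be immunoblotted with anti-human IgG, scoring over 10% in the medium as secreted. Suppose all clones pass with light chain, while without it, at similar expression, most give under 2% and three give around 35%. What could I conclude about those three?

Normally BiP holds an unpaired heavy chain in the endoplasmic reticulum through its unfolded CH1 domain, so our clones below 2% behave as expected. Could the three reach 35% without being secreted?

Ruptured cells would spill heavy chain, but we would need roughly a third of the recovered protein to escape that way. The retained clones, with similar expression over the same 72 hours, put ordinary leakage below 2%. These three would need over seventeen times that background in repeated transfections. Selective toxicity is conceivable but unlikely, and reprobing the unenriched medium for a cytosolic protein would check it.

Could the beads run out? We might have roughly a few micrograms of human IgG, plus tens of micrograms of bovine IgG if we use 10% fetal serum. A typical 20 μL of beads binds hundreds of micrograms, and four hours allows ample capture. Poor recovery would also lower apparent secretion.

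NP-40 could leave aggregated heavy chain in the pellet, shrinking our denominator. To bring 35% below 10%, though, that hidden pool would have to be about four times the soluble cellular pool, and it still would not explain the abundant chain in the medium.

We can reasonably conclude that these three heavy chains are secreted without light chain in HEK-293T cells, escaping the usual retention. If the bands are full length and the constant regions identical, their variable domains are the likely cause. The 35% describes accumulation at 72 hours, and the screen alone does not establish autoreactivity or a link to lupus.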